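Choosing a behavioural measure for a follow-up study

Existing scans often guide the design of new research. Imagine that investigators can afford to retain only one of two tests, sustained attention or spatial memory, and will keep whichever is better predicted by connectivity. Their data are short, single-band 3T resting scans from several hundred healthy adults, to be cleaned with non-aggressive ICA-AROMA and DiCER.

A single analysis is an unsafe basis for this choice. ICA-AROMA extracts different components on each run, so identical scans yield different prediction accuracies, and DiCER enlarges the variation. A fixed seed merely repeats one result.

Keeping preprocessing, exclusions and folds constant, run ICA-AROMA from about ten random starts. Carry each separately through all subsequent cleaning, connectivity estimation and both prediction models. Report each test's mean accuracy and range. Retain the test that leads consistently, or choose on cost and scientific relevance if the lead changes between runs.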